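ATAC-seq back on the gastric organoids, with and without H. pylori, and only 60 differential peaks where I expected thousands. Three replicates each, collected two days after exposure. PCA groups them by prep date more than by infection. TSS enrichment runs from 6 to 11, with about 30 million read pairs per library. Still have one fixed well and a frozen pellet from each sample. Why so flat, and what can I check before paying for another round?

My best bet is that prep variation is masking a modest response, given the PCA. Depth is adequate, and TSS enrichment of 6 to 11 is usable, though uneven. If each date includes both conditions, I'll rerun DESeq2 with prep date plus infection in the design and check whether the pairs change in the same direction. I'll also see whether TSS enrichment or fraction of reads in peaks tracks PC1. If date and infection are fully confounded, modelling cannot separate them.

Next likeliest is that few cells were infected, especially if the bacteria had no apical access. I'll stain the fixed wells for H. pylori, p65 and DAPI, scoring the fraction with attached bacteria and nuclear p65. The pellets are best spent on qPCR for CXCL8 and NFKBIA, with some saved for a phospho-CagA blot if the strain is cag-positive.

Sparse bacteria would mean fixing delivery. Plenty of bacteria but quiet cells would suggest defective type IV secretion or a response that had already faded. Strong induction would send me to chromVAR for NF-κB and AP-1 shifts, since already open sites may change little individually.

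I won't buy deeper sequencing. Any repeat gets four to six paired preps processed together, infected as monolayers and sampled at about 6 and 24 hours, with CXCL8 induction confirmed before making libraries.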